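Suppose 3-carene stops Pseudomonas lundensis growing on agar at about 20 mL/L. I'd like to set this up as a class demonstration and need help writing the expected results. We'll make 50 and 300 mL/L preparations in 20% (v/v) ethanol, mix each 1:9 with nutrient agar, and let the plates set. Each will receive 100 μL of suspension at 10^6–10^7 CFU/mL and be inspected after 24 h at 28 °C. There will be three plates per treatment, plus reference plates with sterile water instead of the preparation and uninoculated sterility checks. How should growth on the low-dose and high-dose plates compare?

A cell spread on these plates meets one tenth of the prepared concentration, so the low dose is 5 mL/L and the high dose is 30 mL/L. These are one quarter of and one and a half times the stated inhibitory level. Each plate receives 100,000 to a million cells, enough to form a lawn. The cells arrive after the agar has set, so they escape heat, and then experience carene entering their membranes from the agar and the vapour above it.

They also meet up to 2% ethanol, which the water reference lacks. To explain a clear plate, that ethanol would have to stop growth almost by itself. Pseudomonads generally grow at this level, perhaps a little more slowly, and full inhibition usually takes substantially more. The low-dose plates also contain at least as much ethanol as the high-dose plates, so growth there shows that the solvent cannot explain the difference.

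The other concern is whether the cells receive the intended dose. Carene is volatile and will form droplets in 20% ethanol rather than dissolve. The high dose would need to lose about a third to fall below 20 mL/L, but that threshold, being measured on agar, already reflects poor solubility and ordinary evaporation. Shaking the preparation immediately before dispensing, mixing it into agar cooled to about 45–50 °C and covering promptly should preserve the margin. Sealing and separating the treatments keeps vapour from reaching the other plates.

After 24 hours at 28 °C, the low-dose plates should show a lawn, possibly thinner than that on the water references, while the high-dose plates should show no visible growth. The sterility checks should remain clear. The class can conclude that the inhibitory threshold lies between 5 and 30 mL/L, although a clear plate does not establish that the cells were killed.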